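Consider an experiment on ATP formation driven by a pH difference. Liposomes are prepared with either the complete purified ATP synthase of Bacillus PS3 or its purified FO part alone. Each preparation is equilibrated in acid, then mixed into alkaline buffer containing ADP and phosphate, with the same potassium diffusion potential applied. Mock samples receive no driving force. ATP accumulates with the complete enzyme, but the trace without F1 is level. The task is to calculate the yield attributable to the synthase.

The preparation without F1 is a suitable background here. First calculate, for each kind of liposome, R(t) = [ATP(t) − ATP(0)]jump − [ATP(t) − ATP(0)]mock, using equal amounts of lipid and ATP standards made in the final buffer. The yield is R(complete enzyme) − R(FO alone). Divide by the amount of synthase to compare batches.

Such reasoning needs more support when the experiment uses living, starved bacteria. Cells also make ATP by substrate-level phosphorylation, and deleting F1 can impair that route. Subtraction may then credit the synthase with ATP that the wild type made elsewhere. Work on whole cells therefore calls for both F1 and FO deletions, each tested for a normal response to glucose before it serves as background.

In this example, the proteins were purified and placed in artificial membranes. Omitting F1 cannot damage a second metabolic route, since the liposomes contain none, and nothing in them could turn glucose into ATP. The difference between the corrected traces can be assigned directly to the synthase.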